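To turn cheap acetate into acetoin and butanediol, microbiologists use engineered E. coli, often adding yeast extract to help them grow. But the cells make those products from the extract too, so cultures with and without acetate look much alike. An ingredient included merely for support can do the work of the one being tested.

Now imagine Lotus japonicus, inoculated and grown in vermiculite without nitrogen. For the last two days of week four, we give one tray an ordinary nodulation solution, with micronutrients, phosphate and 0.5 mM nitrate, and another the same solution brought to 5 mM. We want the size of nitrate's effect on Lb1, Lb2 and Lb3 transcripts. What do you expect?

You'll notice that the tested input reaches both trays, and a difference can't reveal what has happened on both sides. Our nodulation solution stands where the yeast extract stood, and the extra nitrate where the acetate did. Expect repression, then, but less than nitrate really causes.

How much less is something you have to know about Lotus. Two days at 0.5 mM, harmless as that dose is to nodulation, leaves only about 40% of Lb1, half of Lb2 and two-thirds of Lb3. Each apparent fold repression shrinks to that fraction of its true value. To see all of it, keep control plants at zero nitrate throughout, add a matching KCl tray, and count the 0.5 mM tray among your treatments.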